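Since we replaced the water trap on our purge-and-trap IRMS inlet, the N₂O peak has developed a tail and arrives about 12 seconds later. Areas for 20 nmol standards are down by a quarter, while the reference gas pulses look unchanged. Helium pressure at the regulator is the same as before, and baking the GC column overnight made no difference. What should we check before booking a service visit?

Suspect a leak at the new trap's fittings, which would lose sample and slow the flow. Reference pulses bypass this path, and regulator pressure won't reveal it.

1. Check the fittings with an electronic helium detector, and look for raised m/z 28 and 40. Remake suspect joints with fresh ferrules and square, fully seated tubing.

2. Measure flow before and after the trap. A drop means a leak, while low flow on both sides suggests a restriction, such as tight packing or a crushed tube.

3. Compare the trap with the original. Extra volume causes tailing, and molecular sieve retains N₂O, so match the bore and packing.

Then bypass the trap with a union and run dry N₂O standard. If the peak recovers, repack or replace the trap. Otherwise, check cryotrap heating and valve timing before booking service.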